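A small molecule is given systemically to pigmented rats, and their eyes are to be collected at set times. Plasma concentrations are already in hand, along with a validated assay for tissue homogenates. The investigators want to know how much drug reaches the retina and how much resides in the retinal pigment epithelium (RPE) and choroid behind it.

Each retinal measurement comes from retina plus whatever clung to it. Let a mass fraction f be RPE-choroid, with R times the true retinal concentration C. Then measured = (1 − f)C + fRC, so measured/true = 1 + f(R − 1).

Melanin binding can make R enormous. At R = 100, just 1% carryover doubles the answer. We must therefore minimize f, yet fresh or frozen retina tends to come away carrying pigment. Brief fixation firms the layers so that they part cleanly.

Immediately after euthanasia, withdraw and freeze aqueous and vitreous while the eye remains in its socket. Enucleate and fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. Remove the anterior tissues, quarter the eyecup, clear residual vitreous, lift off the retina, and peel RPE-choroid from sclera. Confirm separation histologically.

Expect little drug loss from pigmented eyes, although evidence is limited. For each drug and strain, calculate recovery as 100 × fixed/fresh concentration in paired eyes, keeping retina, RPE-choroid and sclera together. This cannot exclude retinal loss or movement between layers.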